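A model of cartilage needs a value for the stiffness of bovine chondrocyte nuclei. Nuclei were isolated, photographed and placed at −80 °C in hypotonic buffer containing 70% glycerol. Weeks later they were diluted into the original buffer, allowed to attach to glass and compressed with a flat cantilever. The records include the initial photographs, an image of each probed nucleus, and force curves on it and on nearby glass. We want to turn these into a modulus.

Take the geometry from each thawed nucleus itself. This storage can leave width about a quarter smaller and height a third smaller despite dilution, so the initial photographs may mislead.

To see why this matters, note that the instrument records force against displacement. For small elastic deformations, the slope k is proportional to Ea, where E is the modulus and a is the contact radius. Hence E ∝ k/a, and geometric errors pass into E.

Let R be half the mean of the long and short axes, and h the difference between contact positions on nucleus and glass. Adhesion lowers a sphere by δ = 2R − h. The approximate contact relation a² ≈ Rδ then gives

a ≈ √(R(2R − h)).

Use this in a two-plate model with adhesion.

The result describes stored nuclei. If the rough trend across cell lines, E ∝ R^−2.2, holds for shrinkage, the modulus rises by 0.74^−2.2, or about twofold. Neither number is established for cattle, so measure fresh controls at matched indentation and frequency before supplying the cartilage model.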